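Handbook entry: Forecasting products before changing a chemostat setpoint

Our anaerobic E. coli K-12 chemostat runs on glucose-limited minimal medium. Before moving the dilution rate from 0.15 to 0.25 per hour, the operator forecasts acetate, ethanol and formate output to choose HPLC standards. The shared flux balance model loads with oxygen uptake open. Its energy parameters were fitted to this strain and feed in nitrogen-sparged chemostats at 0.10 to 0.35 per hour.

1. Read the calibration conditions, because ATP maintenance fitted in air must be replaced before modelling fermentation. Its total is roughly 70 mmol/gDW/h in fast aerobic growth, against a nearly constant 20 without oxygen. Our calibration was done under nitrogen, so it carries no aerobic excess.
2. Keep both maintenance parameters as they are. The strain, medium and limitation match, and the new setpoint lies inside the fitted range.
3. Close oxygen uptake, since the default setting would let the model respire.
4. Fix growth at 0.25 per hour, because growth equals dilution rate at steady state. Constrain succinate secretion from the calibration records and minimize glucose uptake as usual.
5. Multiply each product flux by expected biomass concentration and divide by dilution rate. This gives the concentrations your standards should bracket, although sparging may strip some ethanol.
6. Compare the forecast with the first steady-state sample. Maintenance estimates are not consistent across labs, so our own vessel is the best check.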